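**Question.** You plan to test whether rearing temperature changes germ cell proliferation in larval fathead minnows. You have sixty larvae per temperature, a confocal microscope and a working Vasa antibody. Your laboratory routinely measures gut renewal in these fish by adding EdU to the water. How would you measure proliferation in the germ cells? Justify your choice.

**Model answer.** The convenient method reports division only in cells that also take up and incorporate a supplied compound. A test with a second hurdle undercounts, because some true positives fall at that hurdle. Immunologists meet this when they screen for tumour-killing T cells by their multiplication: some kill without measurably multiplying, possibly for lack of additional stimulation.

Here the second hurdle is EdU incorporation. If germ cells fail it, both groups will appear quiescent, and a temperature effect will be lost. Success in the gut doesn't settle this.

In zebrafish larvae, even adjacent gonadal soma can label while multiplying germ cells don't. Poor incorporation is the unproven explanation and experience differs between labs, so in minnows it is a possibility to test.

I would pilot phospho-histone H3 staining, which needs no uptake, together with Vasa. I would amplify with tyramide, titrate against a no-primary control, and score nucleus-wide signal, since counting only metaphases and anaphases misses prophase cells. The percentage positive would be a relative index, compared at matched developmental stages and confirmed by germ cell counts every two days. I would adopt EdU only if it labelled control germ cells while their numbers were rising.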